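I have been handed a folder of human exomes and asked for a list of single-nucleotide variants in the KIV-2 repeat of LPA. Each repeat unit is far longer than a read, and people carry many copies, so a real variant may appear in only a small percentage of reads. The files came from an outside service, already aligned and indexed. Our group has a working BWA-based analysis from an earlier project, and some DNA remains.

My temptation is to slice out the repeat and realign it to one unit, since that feels like starting afresh. But I would only be realigning the reads that the service put there. Reads sent to neighboring kringles would stay lost, and reads wrongly brought in would look like rare variants. Even a supposedly equivalent aligner could cost a large share of my accuracy.

So I will first compare the headers with our validated aligner, version, options, and reference. Unless they all match, I need raw reads, or each whole BAM grouped by read name and converted to paired FASTQ. Then I will remap everything to the whole genome with our command. Little is known about which differences matter, so my only other excuse for skipping this would be matching calls on a subset run both ways.

Next I will extract within strict KIV-2 boundaries, keeping multimappers, because wider windows admit other kringles.

The region also depends on subtype. About a fifth of Europeans lack KIV-2B, and in them the reference's B unit attracts foreign reads. I will count LPA reads containing a short motif spanning the T allele at position 86 of KIV-3 exon 1. My threshold is the mean plus two standard deviations in comparably sequenced known noncarriers. Above it, I take the whole repeat. Otherwise, I omit the first-exon region of the third copy in transcription direction. This marker is imperfect and established only in Europeans.

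Then I can realign to one unit and call down to about 1%. I will compare a subset with repeat-specific amplicons, calculating F1 = 2TP/(2TP + FP + FN) from true positives, false positives, and false negatives for each provider and subtype. The KIV-2B variants at exon 1 positions 14, 41, and 86 should have similar fractions and should not appear in nearly everyone. I still won't know which copy carries a variant.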